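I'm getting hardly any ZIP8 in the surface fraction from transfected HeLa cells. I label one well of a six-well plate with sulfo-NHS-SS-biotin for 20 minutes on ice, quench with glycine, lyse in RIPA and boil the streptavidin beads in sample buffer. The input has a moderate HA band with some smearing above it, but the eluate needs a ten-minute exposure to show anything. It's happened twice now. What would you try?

I'd stop boiling and use more cells. Multipass transporters like ZIP8 can aggregate when heated, and one well gives little surface protein. In order of suspicion:

1. Boiling may be costing you the band. Elute in SDS sample buffer with fresh 100 mM DTT for 30 minutes at 37°C, which cleaves the linker. Keep the stacking gel for transfer to spot aggregates.
2. You may have too little material. Pool three wells or use a 10 cm dish, incubate 0.5 to 1 mg of lysate with 50 µl of beads, and load the whole eluate beside 2 to 5% input.
3. Labeling may be weak. Wash off the medium thoroughly, then label twice for 15 minutes on ice with freshly dissolved 0.5 to 1 mg/ml biotin in PBS with calcium and magnesium, pH 8.
4. Much of the ZIP8 may be intracellular. Try half the DNA and harvest at 48 hours. The smear could be mature, glycosylated surface protein, so look at that height in the eluate.

Next time, split the beads between boiling and 37°C, and also probe for transferrin receptor. If that is weak too, suspect labeling or capture and try fresh reagents. If it is strong but ZIP8 stays faint in both, check for ER retention by HA immunofluorescence and consider moving the tag. If the staining instead overlaps a plasma membrane marker, your construct's external lysines may be poorly accessible to the reagent, so confirm delivery by plasma membrane isolation.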